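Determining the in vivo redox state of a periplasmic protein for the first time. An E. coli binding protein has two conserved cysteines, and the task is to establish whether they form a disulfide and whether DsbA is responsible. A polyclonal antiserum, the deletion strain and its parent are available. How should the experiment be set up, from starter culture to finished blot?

Use acid trapping and AMS alkylation, which adds about 0.5 kDa per free thiol. Dilute overnight cultures of both strains 1:100 into cystine-free minimal medium, inducing expression if necessary. Grow each in a shaken flask and a completely filled screw-cap tube, since aeration lets some substrates oxidize without DsbA. At OD600 0.5 (earlier if growth slows), immediately mix 1 mL with TCA to 10%. Ice for 20 minutes, pellet and wash twice with cold acetone.

Dissolve in 50 µL of 100 mM Tris pH 7.5, 1% SDS and 15 mM AMS, and incubate for an hour at 37°C in darkness. Include a no-AMS control and a reduced standard (50 mM DTT, reprecipitated before AMS).

Run a long nonreducing 12% gel, transfer and probe. A fast parental band that shifts to the reduced position in the matching knockout indicates a DsbA-dependent disulfide under that growth condition. Confirm by complementation, and try 2 kDa PEG-maleimide if the shift is too small.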